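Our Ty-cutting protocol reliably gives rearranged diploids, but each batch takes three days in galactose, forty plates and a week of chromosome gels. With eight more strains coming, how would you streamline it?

I'd shorten the induction to two to four hours, plate less and reserve chromosome gels for finalists. In diploids with one CAS9 copy, days in galactose can kill nearly all the cells without adding many alterations per survivor. Cutting probably drives loss of CAS9 itself, so survivors pick up a few changes and then stop.

First, run one time course in your established strain, since your guide or extra CAS9 copies could change this. Pregrow in 2% raffinose with guide selection, add 2% galactose, and plate on glucose at 0, 2, 4, 24 and 72 hours. Karyotype about eight survivors per induced time point and adopt the shortest induction that gives enough rearrangements.

Then run all eight strains together in 24-well deep blocks, with four to six independent 2 mL cultures and a no-guide control each. Spot tenfold dilutions to check killing, expecting little after a pulse, and streak each culture on half a YPD plate. That takes about four plates per strain. Pick one or two colonies per culture, including small ones, then restreak and freeze isolates that have lost the guide plasmid, since Cas9 leaks even on glucose.

If you need breakpoints, go straight to barcoded nanopore sequencing at roughly 40 to 60 times coverage, aiming for reads above 20 kb to span Ty elements. Short reads at 5 to 10 times coverage make a cheaper screen, but miss balanced translocations. If you only need to see a changed karyotype, gels remain economical: prepare plugs in one batch and run each clone once, with its parent on the same gel.

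Keep the remaining cultures going to 72 hours as a backup the first time, since backgrounds differ in galactose induction.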